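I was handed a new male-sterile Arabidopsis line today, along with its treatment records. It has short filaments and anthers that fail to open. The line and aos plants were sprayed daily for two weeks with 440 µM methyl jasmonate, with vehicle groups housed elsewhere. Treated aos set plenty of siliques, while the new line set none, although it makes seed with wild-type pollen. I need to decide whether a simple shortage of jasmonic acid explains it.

Could the spray have missed its target? I would worry about that with an amino acid conjugate, since even active JA-Ile barely rescues when sprayed, probably through poor access to closed buds. But these plants received methyl jasmonate, which works reliably this way, and the very same compound rescued aos. I can read the result normally: a simple shortage of jasmonic acid is unlikely. I will tabulate responding plants and siliques per plant, then look at jasmonate activation, perception and downstream stamen development, starting with a seedling root sensitivity assay.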